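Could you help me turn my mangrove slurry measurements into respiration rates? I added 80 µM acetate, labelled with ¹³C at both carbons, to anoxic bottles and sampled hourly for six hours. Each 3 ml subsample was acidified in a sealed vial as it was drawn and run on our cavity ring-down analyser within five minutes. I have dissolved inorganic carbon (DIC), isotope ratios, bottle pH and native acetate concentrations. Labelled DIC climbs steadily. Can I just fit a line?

A labelled DIC reading includes everything respired up to the moment of analysis, whether in the bottle or in the sample vial. That matters when vials are stored with unused substrate, because even mercuric chloride may not stop all metabolism. Yours were acidified at once and read within five minutes, so there was effectively no storage, and fitting a line is right.

1. Convert each reading to excess ¹³C by multiplying DIC by the difference between its ¹³C atom fraction and that of unamended slurry.
2. Multiply by the water volume then in the bottle. Add the label removed in earlier samples and the label in the headspace, estimated from pH, temperature, salinity and gas volume.
3. Regress these totals against time for each bottle, checking the residuals for curvature.
4. Divide each slope by the amount of original sediment and by the labelled fraction of the acetate pool.

This gives acetate carbon respired per unit of sediment per hour. Halve it for acetate equivalents, and report the mean and spread across bottles.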